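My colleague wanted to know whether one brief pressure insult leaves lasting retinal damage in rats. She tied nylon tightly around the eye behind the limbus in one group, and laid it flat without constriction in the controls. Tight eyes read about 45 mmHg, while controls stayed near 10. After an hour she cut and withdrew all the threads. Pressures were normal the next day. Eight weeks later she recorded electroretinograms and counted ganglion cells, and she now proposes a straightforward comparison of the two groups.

The proposed comparison is sound. With eight weeks of follow-up, the thing to check is whether the control eyes were still wearing their loops. A flat suture left in place can apparently tighten and produce hypertension within three to five weeks, despite a normal reading at surgery. That is why retained shams need visible slack and weekly tonometry.

Here, every thread came out after an hour. Nothing remained on the eye to tighten, and the readings show that the controls were at normal pressure while the loops were on. Laying them flat was a reasonable way to match the anaesthesia, needle passes and contact with the conjunctiva.

She should go ahead as planned. She can score the recordings and counts with group labels masked, use one value per animal for each outcome, and report the differences between groups with confidence intervals. Her methods should give the pressures and the time of removal. She has no reason to repeat the controls with looser loops.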